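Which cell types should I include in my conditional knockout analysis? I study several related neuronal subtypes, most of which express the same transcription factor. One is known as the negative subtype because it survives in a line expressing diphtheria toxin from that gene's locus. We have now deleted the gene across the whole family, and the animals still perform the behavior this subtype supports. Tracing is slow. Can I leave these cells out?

Keep them in until you have measured their expression. Killing a cell and shaping it can require different levels of activity from the same locus, so survivors may still need the gene.

Label the subtype in controls, run fluorescent in situ hybridization, and calculate mean intensity minus background for each cell. Use knockout tissue to verify the signal. If sensitive testing finds none, expecting no direct effect is reasonable.

If there is signal, rank your subtypes by it and see which traits follow. Expect deletion to shift those traits toward the low end in every subtype, including the one already lowest. Compare equivalent regions, verify identity with markers, and count cells to rule out death.

Then measure how well the animals perform, including precision and consistency. A partial deficit easily passes a yes-or-no test.

This pattern is supported by small samples for one factor, so get the magnitude from your own pilot. Since you deleted across the family, pinning an effect on these cells will take a more restricted deletion.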